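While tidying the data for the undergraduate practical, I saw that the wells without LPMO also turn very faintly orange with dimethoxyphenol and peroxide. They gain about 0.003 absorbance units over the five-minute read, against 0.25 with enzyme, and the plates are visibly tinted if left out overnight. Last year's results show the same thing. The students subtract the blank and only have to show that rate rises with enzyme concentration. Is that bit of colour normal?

Yes, that's normal. Dimethoxyphenol oxidizes slowly on its own in the presence of peroxide and air, helped along by traces of metal in the buffer, and gives the same orange product, coerulignone, that the enzyme makes. Given a whole night, enough builds up to see.

Your blank is only about 1% of the enzyme signal, and a change of 0.003 is close to the limit of what many plate readers can resolve. It also matches last year's, which suggests that the reagents are behaving consistently. Subtracting it, as the students already do, is all the correction needed, and it won't affect their conclusion that rate rises with enzyme concentration.

I'd keep the protocol and the data as they are. You could add a line to the demonstrators' notes saying that a faint tint in the blanks is expected, and that it shows nicely why a no-enzyme control is included.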